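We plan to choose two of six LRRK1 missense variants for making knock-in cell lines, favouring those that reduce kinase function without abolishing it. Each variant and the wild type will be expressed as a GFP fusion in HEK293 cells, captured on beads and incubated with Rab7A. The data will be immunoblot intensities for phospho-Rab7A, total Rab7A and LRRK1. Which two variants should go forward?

The selection depends on distinguishing weak activity from none, so all samples will be lysed in 0.3% (w/v) CHAPS, with Triton X-100 excluded from lysis and washes. Preparation in 1% Triton recovers a similar amount of GFP-LRRK1 but less activity. A partly functional variant could therefore sink towards background and be rejected as inactive, despite a convincing protein band. Dividing by that band would not repair the error.

1. Express the variants alongside wild-type and kinase-inactive GFP-LRRK1. As a positive control, give an extra wild-type dish 160 nM PMA for 30 minutes before harvest, which should raise activity severalfold.

2. Lyse in cold CHAPS buffer containing phosphatase inhibitors, because LRRK1 activity depends on its own phosphorylation. Clear the lysates and measure their protein content.

3. Mix 1 mg of each lysate with 10 µL of packed anti-GFP nanobody beads for two hours.

4. Wash in 25 mM HEPES pH 7.5 with 10 µM GTPγS, twice at 500 mm NaCl (millimolar) and once at 150 mM NaCl. Follow with one wash in kinase buffer.

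5. Incubate with 1 µM Rab7A, 1 mM ATP and 10 mM magnesium acetate for 30 minutes at 30 °C. Run recombinant LRRK1 as a benchmark, without requiring the bead samples to match it.

6. Blot for Rab7A phospho-Ser72, total Rab7A and LRRK1, keeping both the reaction and detection within their linear ranges.

7. Calculate (phospho-Rab7A / total Rab7A) / LRRK1 signal. Subtract the kinase-inactive value, then express each variant as a fraction of the similarly corrected, unstimulated wild type.

8. Repeat with independent transfections and rank the variants by their mean fraction.

The two most impaired variants that remain consistently above background and below wild type in these CHAPS preparations will go forward to knock-in work.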